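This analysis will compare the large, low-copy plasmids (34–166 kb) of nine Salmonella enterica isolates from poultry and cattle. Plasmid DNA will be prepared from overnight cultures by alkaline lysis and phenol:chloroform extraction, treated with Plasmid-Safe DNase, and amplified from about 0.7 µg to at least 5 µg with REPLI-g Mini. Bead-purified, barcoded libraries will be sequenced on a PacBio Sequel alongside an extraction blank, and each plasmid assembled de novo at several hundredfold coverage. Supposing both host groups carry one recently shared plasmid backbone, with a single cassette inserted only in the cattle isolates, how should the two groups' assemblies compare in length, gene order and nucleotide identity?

The step most able to alter your sequences is REPLI-g amplification, since phi29 polymerase can introduce substitutions and chimeric joins. However, it proofreads, with very roughly one error per million bases, and you are amplifying only about sevenfold or somewhat more from an enormous number of templates. An error would have to dominate the reads at one position to enter the consensus, which is very unlikely with that input and several hundredfold coverage.

Chimeras will be more common, especially as inverted joins within long reads. Their breakpoints are largely scattered, though, so correct reads should heavily outnumber each false junction. They might occasionally fragment an assembly, but would not create the same insertion in every cattle isolate and none from poultry. Reads spanning the cassette boundaries, and the empty site in poultry, will confirm the structure.

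You should therefore expect the cattle plasmids to be longer by the cassette's length, plus any short target-site duplication. Once the circles are set to the same start and orientation, backbone gene order should match, interrupted only at the insertion. The shared sequence should be nearly identical, roughly 99.9% or better, with the cassette appearing as one alignment gap.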